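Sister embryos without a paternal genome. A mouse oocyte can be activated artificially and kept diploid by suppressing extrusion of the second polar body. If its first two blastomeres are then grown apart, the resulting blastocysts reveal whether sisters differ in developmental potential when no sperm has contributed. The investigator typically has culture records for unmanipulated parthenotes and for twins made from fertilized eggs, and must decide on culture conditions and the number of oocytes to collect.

Most people first reach for KSOM with amino acids, reasoning that it supports both kinds of embryo in their records. However, an embryo that is both parthenogenetic and split can largely fail in it. Either recorded rate may grossly overestimate the yield, and good survival just after separation gives no warning.

Begin instead with a commercial single-step human IVF medium such as SAGE 1-Step. G-TL, Global, CSC and GM501 are alternatives, with no established winner. Before fixing the sample size, assign about 25 split parthenotes to each of at least two media, sharing every activation batch among them. Include intact parthenotes and, ideally, split fertilized embryos. If only the split parthenotes fail, change medium before questioning technique.

After 72 hours, find q, the fraction of pairs with two blastocysts. For N analyzable pairs, collect N/(a × s × q × r) oocytes, where a is the diploid 2-cell fraction, s is pair survival and r is recovery through imaging. Use a lower confidence bound for q. The failure is unexplained and known from one laboratory, so local measurement matters.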